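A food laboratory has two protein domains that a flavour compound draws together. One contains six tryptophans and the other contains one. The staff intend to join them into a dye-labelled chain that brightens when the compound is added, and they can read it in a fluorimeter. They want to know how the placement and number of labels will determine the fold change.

Let unquenched fluorescence be one. If a fraction q is quenched without ligand, and binding releases a fraction r of that loss, then F0 = 1 − q and Fsat = 1 − q + rq. The fold change is therefore 1 + rq/(1 − q). With r at zero, no amount of quenching helps.

Start with one N-terminal dye followed by the six-tryptophan domain, because quenching needs contact. A linker dye may raise q while lowering r, shrinking the response. This mechanism is inferred, so compare Fsat/F0 before adopting a second label.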